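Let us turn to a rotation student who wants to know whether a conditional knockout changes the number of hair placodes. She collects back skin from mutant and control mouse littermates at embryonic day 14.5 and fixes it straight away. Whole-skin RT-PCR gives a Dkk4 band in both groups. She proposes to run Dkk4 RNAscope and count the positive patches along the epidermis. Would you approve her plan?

You should. There is a setting in which this marker disappoints, and that is uncultured human fetal skin. There, on the limited evidence available, DKK4 stays at background in sections even when PCR gives a band and the placodes express other WNT targets. With that tissue you would plan for a blank, find the placodes with EDAR, and prove the probe on explants treated with WNT3A and RSPO2.

But look at what she dissected. These are mouse embryos, taken just as the primary placodes form, and mouse placodes express Dkk4 abundantly. Her control littermates already supply the positive tissue, so inducing the gene in culture would add nothing she needs.

She should use the mouse probe with the usual positive and negative control probes, sample matching regions of the back, and count patches per millimetre of epidermis without knowing the genotype. Each embryo is one replicate. As with any mutant, she should compare the staining with the morphology. If her control skin comes out blank, she should check her staging and technique.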